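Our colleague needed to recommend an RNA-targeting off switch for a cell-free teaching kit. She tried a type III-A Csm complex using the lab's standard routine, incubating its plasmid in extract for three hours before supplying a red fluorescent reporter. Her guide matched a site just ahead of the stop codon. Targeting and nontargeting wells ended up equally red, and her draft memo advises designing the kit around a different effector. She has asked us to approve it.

Repeat the test with the reporter and all other plasmids added at the start, before deciding on the kit. Pre-expression boosts Cascade, but it can cancel visible Csm repression, so her routine may have hidden a usable switch. Add several guides against the early part of the message, since even active Csm may fail near its end. Compare background-subtracted endpoints as a ratio of targeting to nontargeting. Evidence for these defaults is limited, and running both schedules with a successful guide would check the timing for her complex. The memo should wait.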